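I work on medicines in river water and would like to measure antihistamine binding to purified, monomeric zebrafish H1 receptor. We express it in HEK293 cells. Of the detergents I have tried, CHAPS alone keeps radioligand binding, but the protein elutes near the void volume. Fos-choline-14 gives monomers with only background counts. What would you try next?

Try them together, with CHAPS strictly as an additive. You may be tempted to use 1% CHAPS with a dash of Fos-choline-14, but that invites the large particles back. Although CHAPS alone needs around 0.5% to form micelles, here Fos-choline-14 does that job. Keep at least as much Fos-choline-14 as CHAPS by weight through the final column.

Make your buffer from 50 mM HEPES (pH 7.4), 500 mM NaCl and 1 µM ligand, adding cholesteryl hemisuccinate at 10% of the detergent mass. Give membranes at 2 mg/mL protein five minutes at room temperature in 0.25% Fos-choline-14, 0.1% CHAPS (both w/v) and 1 mM PMSF. Pellet debris at 100,000 × g for 45 minutes, then switch to 0.1% of each for affinity purification and gel filtration.

This recipe was developed for MT1 from yeast, so your fish receptor may differ. Check the monomer pool by saturation binding and negative-stain microscopy. If necessary, leave Fos-choline-14 alone and find the smallest CHAPS dose that keeps those monomers binding.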